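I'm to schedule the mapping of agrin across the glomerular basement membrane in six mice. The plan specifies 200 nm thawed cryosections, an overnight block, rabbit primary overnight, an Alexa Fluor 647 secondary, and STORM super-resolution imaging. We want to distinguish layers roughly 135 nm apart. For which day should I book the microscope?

Resolution is the obvious worry, but STORM comfortably resolves that spacing.

I'm more interested in the probe having to enter something dense, since reagents miss whatever stays enclosed. Bacterial DNA survives the cleanup of sputum RNA, probably because it remains inside unbroken cells. Basement membrane probably obstructs gold secondaries, leaving agrin barely labelled. With gold, I'd need time to titrate three layers: primary, unconjugated bridge, and gold against the bridge.

But my secondary carries a small dye, and fluorescent secondaries detect agrin readily in just these sections. I'll keep two layers and the ordinary timetable. I'll block on day one, add primary on day two, and wash and apply secondary on day three, with the microscope booked for that afternoon.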